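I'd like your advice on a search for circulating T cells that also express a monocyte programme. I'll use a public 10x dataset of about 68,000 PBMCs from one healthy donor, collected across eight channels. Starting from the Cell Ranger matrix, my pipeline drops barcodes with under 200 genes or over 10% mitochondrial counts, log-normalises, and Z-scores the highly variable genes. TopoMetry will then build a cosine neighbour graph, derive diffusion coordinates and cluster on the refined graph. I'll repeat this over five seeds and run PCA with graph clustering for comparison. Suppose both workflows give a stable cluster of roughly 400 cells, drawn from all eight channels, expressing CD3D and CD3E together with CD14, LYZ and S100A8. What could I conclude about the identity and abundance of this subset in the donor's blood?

Let's first work out how many such profiles we would get if the subset did not exist. We have 68,000 barcodes over eight channels, or 8,500 per channel. At the usual rough rate of 0.8% doublets per thousand recovered cells, about 7% of barcodes hold two cells, giving around 4,500 doublets.

If T cells make up roughly 60% of the sample and classical monocytes 5 to 15%, the share of doublets pairing one of each is twice the product, or 6 to 18%. We therefore expect roughly 270 to 800 T cell–monocyte doublets, and our 400 sits comfortably within that range. To be negligible, doublets would have to be about ten times rarer than expected.

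Nothing in our pipeline removes them. They easily exceed 200 genes and have normal mitochondrial fractions, while log-normalisation masks their extra RNA. They arise in every channel and have a consistent mixed profile, so both workflows will find them with every seed. That stability shows only that the profiles are in the matrix.

Ambient LYZ and S100A8 could also contaminate T cells, but this usually adds a few counts broadly across cells. It is less likely to create a distinct cluster that also carries CD14.

Our likeliest reading is that the cluster consists mostly of T cell–monocyte doublets, perhaps including pairs already stuck together, and we cannot report a subset at 0.6% of PBMCs. We should run scDblFinder or Scrublet per channel, look for raised UMI and gene counts, and check whether simulated T cell–monocyte sums land on the cluster. Analogous B cell–monocyte mixtures at their predicted frequency would support this reading. With one donor, genotypes cannot help, so claiming a real subset would need imaging cytometry showing single CD3-positive, CD14-positive cells, followed by expression profiling of verified singlets.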